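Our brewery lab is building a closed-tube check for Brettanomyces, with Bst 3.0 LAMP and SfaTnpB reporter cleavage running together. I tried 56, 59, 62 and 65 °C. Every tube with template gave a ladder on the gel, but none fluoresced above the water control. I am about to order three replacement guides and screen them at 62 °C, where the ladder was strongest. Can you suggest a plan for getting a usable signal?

Blaming the guide now could discard a good one, because all four temperatures are probably too hot for SfaTnpB in this mixture. Ladders only demonstrate amplification. The nuclease cuts reporters repeatedly, so even product invisible on a gel can suffice.

Postpone the order and move down to 42, 44, 46, 48, 50, 52 and 54 °C, treating the lowest two as exploratory. Compare reporter fluorescence from roughly 1,000 copies with water controls at each setting.

Then measure cleavage on equal portions of heat-inactivated amplicon, with and without primers, polymerase or both. If they interfere, cut primers by two-thirds and the remaining LAMP ingredients by about 30%, retaining 250 nM nuclease, 750 nM guide and 250 nM reporter.

Rerun the cool end with template diluted to a few copies per microlitre. Select for dependable detection of the lowest input at 40 minutes with negative controls. Something near 48 °C is likely, although that expectation rests on limited evidence. Because cooling may encourage mispriming, verify with beer extracts and related yeasts against qPCR.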